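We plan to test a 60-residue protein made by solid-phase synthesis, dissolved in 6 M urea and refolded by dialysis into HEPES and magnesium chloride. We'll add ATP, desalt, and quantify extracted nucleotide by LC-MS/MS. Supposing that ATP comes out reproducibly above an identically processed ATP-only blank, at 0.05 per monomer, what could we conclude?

Best answer: A small signal attributed wholly to something you added invites the question of what else could supply it. Totals mislead when the sample contains a second source that the blank lacks. Protein purified from E. coli, for example, can keep traces of ATP and ADP, probably the host's, despite urea and dialysis, so it needs a separate no-ATP extraction.

That requires an earlier encounter with nucleotide, however, and your chain is assembled chemically and refolded in plain buffer.

You could conclude that the preparation retains added ATP. Keep your blank, divide the excess by recovered monomer, and report 0.05 as a lower bound, since some may dissociate during desalting.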